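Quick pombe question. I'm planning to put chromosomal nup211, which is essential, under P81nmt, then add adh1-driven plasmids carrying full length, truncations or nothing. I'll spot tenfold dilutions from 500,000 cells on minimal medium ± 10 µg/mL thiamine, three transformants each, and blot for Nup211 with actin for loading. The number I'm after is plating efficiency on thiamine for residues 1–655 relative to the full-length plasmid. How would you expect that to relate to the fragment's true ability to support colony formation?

If this gave a false positive with clean controls, the likeliest hidden step would be residual full-length Nup211, too scarce to see on the blot, assisting the fragment. The empty vector shows whether leakage alone supports growth, but cannot exclude that cooperation. However, P81nmt is the weakest nmt version, and the roughly 20 doublings needed for a colony dilute inherited protein about a millionfold. The continuing trickle would have to supply an essential C-terminal function across a hundred or so pores while failing to supply the N-terminal one. That is possible, but nothing here points to it, and marginal assistance would tend to give small, slow colonies.

Promoter escape or recombination with the plasmid could also restore full-length expression. Those rare events would give scattered colonies in the densest spots, far short of growth through the dilution series.

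Provided the empty vector fails on thiamine, I would expect your ratio to be a fair measure of the fragment's ability to support colonies when expressed from adh1, within the coarse resolution of tenfold spots. Normalize each strain to its own plate without thiamine, and record colony size, since a slow-growing rescue can still plate near 100%. Rescue of a deletion would be the formal test of sufficiency with no full-length protein.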